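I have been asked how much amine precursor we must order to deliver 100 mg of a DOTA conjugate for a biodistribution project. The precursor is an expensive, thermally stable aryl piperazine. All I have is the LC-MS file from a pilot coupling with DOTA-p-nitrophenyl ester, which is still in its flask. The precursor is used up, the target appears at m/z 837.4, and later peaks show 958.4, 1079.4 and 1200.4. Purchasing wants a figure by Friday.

Those ions climb in steps of 121, the mass added by a p-nitrophenyl group. They fit our conjugate with one, two and three such groups on its chelator, and these come off on warming. If I budget from the 837.4 peak alone, I will treat recoverable material as a loss and order too much.

So I need to finish the pilot properly. After checking that an aliquot survives, I will stir the mixture at 70 °C for 3 hours, without first adding acid or stripping solvent. A cooled sample should show the three heavier species gone and more of the target. Otherwise I will continue, sampling every hour unless degradation appears. Then I can evaporate, purify on C18, and freeze-dry and weigh the clean fractions.

The order follows from that isolated yield: moles of precursor equal moles of conjugate required divided by fractional yield, allowing for counterions in the weighed solid. Simply summing UV areas would mislead me, because nitrophenyl groups absorb too. I will add a margin and recheck the large batch, since adduct levels may differ between reagent lots.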